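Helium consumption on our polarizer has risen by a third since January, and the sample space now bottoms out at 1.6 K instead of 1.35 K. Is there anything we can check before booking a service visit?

Both symptoms suggest an extra heat load, most likely from a softening insulation vacuum or ice bridging the insert. I would check these in order:

- Look for frost or sweating on the cryostat and transfer line, and read the vacuum gauge. Re-pump a soft jacket following the manual.
- Inspect the sample port O-rings and baffles, especially anything disturbed in January. Replace leaking seals, then warm and purge the insert to clear ice.
- Compare base pressure with old logs, with microwaves off. Expect roughly 2 mbar at 1.35 K and 7.5 mbar at 1.6 K. Unchanged pressure implicates the thermometer or its thermal contact. If it is higher, throttle the needle valve and check pump oil and filters.

Book service if the vacuum softens again, and call immediately if a vent or relief line is blocked with ice.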